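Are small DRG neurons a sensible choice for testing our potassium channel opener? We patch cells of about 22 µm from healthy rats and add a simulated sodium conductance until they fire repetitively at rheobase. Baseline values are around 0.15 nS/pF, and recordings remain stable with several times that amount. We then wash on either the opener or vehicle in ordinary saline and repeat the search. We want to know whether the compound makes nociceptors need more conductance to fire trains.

**Best answer:** Yes, keep the small cells. Their low starting threshold is a handicap when you are trying to lower it further with inflammatory mediators. There is little distance left to fall, and medium–large neurons give a much bigger signal.

You are looking for a rise, with no inflammatory challenge, and your clamp has ample range above baseline. Go ahead as planned. Find rheobase again in each condition from the same membrane potential, divide the threshold conductance by capacitance, and compare the within-cell increase between opener and vehicle.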